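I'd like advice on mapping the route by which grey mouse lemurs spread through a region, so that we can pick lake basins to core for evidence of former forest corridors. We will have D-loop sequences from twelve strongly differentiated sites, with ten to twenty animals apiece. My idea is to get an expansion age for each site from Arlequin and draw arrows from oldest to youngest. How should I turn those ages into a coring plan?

A site's τ is roughly the position of its dominant nonzero mismatch peak. In strongly structured grey mouse lemurs with two such peaks, the spatial expansion model passes its test while fitting only one, and site ages differ severalfold according to which dominates. Your arrows could therefore join sites that merely have different dominant peaks.

Before mapping, display observed and fitted distributions together for every polymorphic site and for the regional pool. Check for a nonzero peak that is absent from the pooled fit but present in both the pooled data and individual sites.

If you find it, report both peaks and mark which one τ picks at each locality. Next, simulate successive expansions at the times those peaks suggest, and compare the curves by eye. A match only demonstrates feasibility, and the older peak could still record divergence between lineages that later came into contact.

Give each peak a provisional age range from mode × generation time/(2 × mutation rate per nucleotide per generation × sequence length). With two recurring peaks, drop the arrows and choose basins whose sediments can cover both ranges.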